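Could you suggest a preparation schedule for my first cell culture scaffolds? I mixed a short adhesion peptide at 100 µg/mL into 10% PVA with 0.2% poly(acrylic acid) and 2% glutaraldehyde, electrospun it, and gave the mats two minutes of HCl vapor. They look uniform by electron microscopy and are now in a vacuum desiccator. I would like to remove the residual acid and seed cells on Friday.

Put the dry mats straight into 1 M NaOH for 12 hours at room temperature, wearing gloves and goggles because it is corrosive. This retains the peptide without separate coupling. Do not rinse beforehand: water or medium draws the peptide out over about a day, leaving intact mats that hold cells no better than plain PVA.

Afterward, wash with medium until its pH stops shifting, apply ultraviolet light for 12 hours, and soak in medium for 6 hours at 37 °C. Process peptide-free controls identically, since alkali itself can affect adhesion.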